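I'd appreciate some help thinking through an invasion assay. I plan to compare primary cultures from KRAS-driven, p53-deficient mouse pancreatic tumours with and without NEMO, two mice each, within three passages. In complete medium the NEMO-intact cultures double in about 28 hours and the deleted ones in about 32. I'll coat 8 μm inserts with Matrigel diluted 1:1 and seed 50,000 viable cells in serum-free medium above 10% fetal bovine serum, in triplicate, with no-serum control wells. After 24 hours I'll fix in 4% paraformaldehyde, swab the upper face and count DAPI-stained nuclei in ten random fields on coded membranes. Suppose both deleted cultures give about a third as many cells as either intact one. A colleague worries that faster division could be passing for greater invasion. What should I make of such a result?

Your colleague's mechanism is real, since cells can divide before or after crossing the membrane, but your doubling times show how much it could contribute. Over 24 hours, the intact cultures would expand about 1.81-fold and the deleted ones about 1.68-fold. That is an advantage of roughly 8%, against a threefold difference in counts. Those rates come from complete medium and may shift in the inserts, but even if the deleted cells stopped dividing entirely while the intact ones grew at full speed, you would get only about 1.8-fold.

I also considered survival, because losing NEMO can sensitise cells to death. To explain the result alone, though, roughly two thirds of the deleted cells would have to die or be disabled within a day. That seems unlikely for cultures that grow almost normally and have serum diffusing up from below. A parallel viability count under the assay conditions would check it cheaply.

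Provided the no-serum counts are low, I would read the result as reduced serum-directed invasion through Matrigel in these NEMO-deleted cultures. Allowing for growth moves the difference only from threefold to about 2.8-fold, so you don't need a division blocker. Uncoated inserts would be useful if you later want to separate matrix penetration from general motility.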